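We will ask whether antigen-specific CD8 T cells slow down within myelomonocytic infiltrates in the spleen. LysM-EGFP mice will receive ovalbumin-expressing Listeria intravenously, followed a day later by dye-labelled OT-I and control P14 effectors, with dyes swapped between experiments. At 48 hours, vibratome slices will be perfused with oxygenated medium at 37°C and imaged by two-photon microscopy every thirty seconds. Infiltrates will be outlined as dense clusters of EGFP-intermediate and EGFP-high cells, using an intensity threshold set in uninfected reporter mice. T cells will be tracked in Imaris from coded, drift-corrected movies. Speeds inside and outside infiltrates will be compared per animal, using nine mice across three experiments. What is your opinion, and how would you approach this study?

T cells could slow inside an infiltrate simply because it is crowded, damaged or poorly oxygenated. Your P14 effectors address this, since they cross the same tissue without recognizing ovalbumin. Swapping dyes covers differences in labelling toxicity and detection, and P14 movement outside infiltrates will show whether the slices are healthy.

The reporter deserves some thought because LysM-EGFP marks neutrophils brightly and monocytes and macrophages less so. That would undermine a claim about one cell type, but your question concerns myelomonocytic infiltrates, and you include both intensity classes. Infection may shift brightness relative to the uninfected reference, and normal red pulp already contains many green cells. However, recruited cells should remain well above background, and requiring dense clusters helps distinguish foci from scattered residents. Any modest boundary error applies to both T cell populations and is more likely to blur a difference than create one.

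Slicing removes blood flow, which would matter for measuring recruitment, but matters much less for crawling by cells already in warm, oxygenated tissue. At a rough speed of 10 micrometres per minute, a cell moves about 5 micrometres between frames, which is readily trackable. Drift correction protects the measurements of nearly stationary cells. OT-I effectors may also reduce the bacterial load, but the infection has a day's head start, so foci and antigen are likely to persist at imaging.

I am fairly confident the design will answer your question, and I would go ahead as planned. Within each animal, a larger drop in speed from outside to inside for OT-I than for P14 would support antigen-dependent slowing within infiltrates, without identifying the presenting cell. Similar slowing in both would point to the local environment.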